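Calcium chloride added to a mild extract of brown seaweed brings down a pellet that can be dried and weighed. That weight is often called the alginate yield, yet the pellet also holds other material, including fucose-rich polysaccharide. Sugar analysis may show alginate to be a small minority.

Similarly, complex I purified from the yeast Yarrowia is assayed by its oxidation of NADH. A second enzyme that survives purification oxidises NADH too, so a dead mutant can look active. A blank without enzyme reveals nothing, because the contaminant arrives with the sample.

Both measurements add up several contributions and bear the name of one.

**Exercise**

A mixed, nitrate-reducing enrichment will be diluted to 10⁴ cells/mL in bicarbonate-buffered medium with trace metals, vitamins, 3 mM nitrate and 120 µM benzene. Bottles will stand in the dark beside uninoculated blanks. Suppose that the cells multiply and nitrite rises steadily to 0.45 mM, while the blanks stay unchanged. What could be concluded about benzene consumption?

**Solution**

Nitrite is another pooled quantity, and pooling exaggerates most when the named contributor is small. It corresponds to the pellet's weight, while organisms respiring other compounds correspond to the second enzyme. They too enter with the sample and are missing from the blanks. Dividing by the theoretical 15 nitrite per benzene would announce that a quarter had gone, possibly when none had.

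Conclude only that nitrate is being reduced, with probably little or no benzene consumed. Such dilute cultures can make about 0.5 mM nitrite first, apparently on additives such as vitamins. Benzene loss then coincides with slower nitrite accumulation, although the evidence comes from one enrichment. To say more, measure benzene by gas chromatography, with nitrate and nitrite, in replicate bottles. Include inoculated controls lacking benzene or vitamins, and check whether benzene starts falling where nitrite stops matching nitrate loss one-for-one.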